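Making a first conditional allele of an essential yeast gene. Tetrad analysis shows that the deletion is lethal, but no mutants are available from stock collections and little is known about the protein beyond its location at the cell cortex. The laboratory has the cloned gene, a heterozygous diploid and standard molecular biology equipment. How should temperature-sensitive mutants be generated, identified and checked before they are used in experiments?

I would use error-prone PCR and plasmid shuffling, which require no knowledge of the protein. Transform the diploid with the wild-type gene on a URA3 CEN plasmid, sporulate, and recover a deletion haploid carrying it. Confirm that this strain dies on 5-FOA.

Amplify the gene with Taq and about 0.1 mM manganese chloride, aiming for one to three mutations per kilobase. Cotransform the product with a gapped LEU2 CEN plasmid that retains the native promoter and shares at least 50 bp with each end. Collect 5,000 to 10,000 transformants at 25°C, replica plate to 5-FOA (1 g/L) to remove the covering plasmid, then replica to 25, 35 and 37°C. Keep colonies that grow at 25°C and fail at either warmer temperature. The 35°C plate is cheap insurance, since some alleles fail there yet grow at 37°C, possibly because heat triggers compensating responses, though how often is unknown. If over half die on 5-FOA, reduce the mutagenesis.

Rescue each plasmid, retransform to confirm the phenotype, and sequence it. Integrate the best alleles at the native locus and retest across the temperature range, since copy number can change their behavior. If an allele won't integrate, use it on the plasmid over the deletion. Check for healthy growth at 25°C, rescue by the wild-type gene, 2:2 segregation and infrequent reversion. Then follow viability, morphology, protein level and cortical localization after the shift. Keep several fast-acting alleles, because they may reveal different functions.

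If none emerges, rescreen at 33 and 38°C or use an auxin-inducible degron, provided the tag is tolerated and faces the cytoplasm.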